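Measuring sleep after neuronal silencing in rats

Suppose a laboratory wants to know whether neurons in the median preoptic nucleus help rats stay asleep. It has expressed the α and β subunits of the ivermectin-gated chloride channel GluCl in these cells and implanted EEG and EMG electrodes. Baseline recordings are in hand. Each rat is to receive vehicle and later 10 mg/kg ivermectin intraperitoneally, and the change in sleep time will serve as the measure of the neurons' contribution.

That change would include whatever ivermectin itself does to sleep. In mice, 10 mg/kg can increase wakefulness and reduce NREM and REM sleep without any functional channel, imitating the loss of sleep-promoting neurons. The usable range appears narrow: 5 mg/kg can silence cells without detectably disturbing control sleep, while 2.5 mg/kg may leave sleep unchanged despite both subunits. These figures rest on limited mouse evidence with propylene glycol as vehicle, so rats need their own validation.

Prepare rats with identical surgery but only the β subunit, which forms no channel. Record 24 hours of baseline and at least 48 hours after each candidate dose. Reject doses that shift any sleep state, and require confidence intervals that exclude shifts as large as the effect sought. Confirm silencing electrophysiologically in two-subunit rats on day two.

Then give both groups vehicle followed by ivermectin at matching circadian times, recording four days each. For each day's light and dark phases, subtract the controls' ivermectin-minus-vehicle difference from that of the two-subunit rats, and test the group × treatment interaction.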